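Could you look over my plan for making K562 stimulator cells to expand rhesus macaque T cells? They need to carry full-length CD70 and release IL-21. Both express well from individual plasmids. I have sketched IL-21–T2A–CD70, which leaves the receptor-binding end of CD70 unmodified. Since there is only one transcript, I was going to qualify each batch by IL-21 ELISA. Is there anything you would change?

I would make CD70–T2A–IL-21 your lead construct. CD70 is a type II protein, and putting one behind a secreted partner in a 2A frame can wipe out nearly all display. IL-21 could still be abundant, so your ELISA would pass defective batches. That is a bigger risk than the short tail T2A leaves on CD70.

Use a Kozak sequence followed by all of CD70 except its stop codon. Its own anchor handles targeting, so do not add a leader. Then add T2A and IL-21, complete with signal peptide and stop codon.

Build your original version too, because I am extrapolating from limited evidence on 4-1BBL and IL-12. Run both against your cotransfected plasmids, holding total DNA constant. Two days later, measure CD70 on unpermeabilized cells and IL-21 in the medium, and keep only a design that supplies both. Use both assays for batch release as well.

Then try it on T cells. If the response is modest, blot for unseparated protein and assess a full expansion before giving up on it.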